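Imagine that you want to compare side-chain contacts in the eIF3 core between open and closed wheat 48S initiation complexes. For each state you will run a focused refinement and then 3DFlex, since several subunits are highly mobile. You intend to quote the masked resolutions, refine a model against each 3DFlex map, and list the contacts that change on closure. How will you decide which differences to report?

Contact lists come from coordinates fitted to fine map detail, so unreliable detail in either state can masquerade as a conformational change.

**1. Why are the masked resolutions insufficient?**

Some 3DFlex maps show spurious high-resolution correlation in the unmasked half-map FSC while looking clean under a tight mask. In human 48S this affects the closed state, whereas the open map supports refinement of the entire core. Wheat could behave differently.

**2. What should you check?**

For each state separately, plot unmasked and tightly masked FSCs to Nyquist for both refinements of the same particles, and compare their densities. Note the onset of any plateau or rise exclusive to the unmasked 3DFlex curve. You can act on it without identifying its origin.

**3. Which maps should supply the contacts?**

Where unmasked curves are clean, take the better density. Where only 3DFlex is affected, a defensible, if not necessarily superior, course is to filter it slightly coarser than the mobile subunits' local resolution, well away from the onset, and fit only those subunits there from known or predicted structures. Build the rest, and refine everything, against the focused map. Report contact changes only where both refinement maps resolve the side chains.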